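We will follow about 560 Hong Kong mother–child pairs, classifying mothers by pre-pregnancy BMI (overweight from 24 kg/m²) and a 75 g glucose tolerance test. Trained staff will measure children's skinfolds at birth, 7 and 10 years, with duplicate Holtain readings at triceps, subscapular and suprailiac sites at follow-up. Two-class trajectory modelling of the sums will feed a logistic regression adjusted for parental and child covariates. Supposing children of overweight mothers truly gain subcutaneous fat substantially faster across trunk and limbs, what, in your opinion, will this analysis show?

The first consideration is whether the measurement captures the supposed effect. Triceps, subscapular and suprailiac skinfolds sample both limb and trunk subcutaneous fat, so faster gain in both regions will raise their sum. Calipers become less reliable on very thick folds, but error would have to rival the group difference to conceal it, which is unlikely with trained staff, duplicate readings and a substantial effect.

Reducing continuous growth to two classes loses information and misclassifies some borderline children. This will probably weaken the association somewhat, but with about 560 pairs it should not erase a large one. Adjustment could remove part of the effect if the covariates included the child's current BMI, which largely reflects the outcome, but ordinary covariates such as sex and parental characteristics should leave it evident.

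The analysis will most likely show a larger class with modest skinfold gain and a smaller class rising steeply, the two starting close together at birth and separating by 7 and 10 years. Children of overweight mothers will be over-represented in the steep class, with an adjusted odds ratio above 1 and probably a confidence interval excluding 1.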